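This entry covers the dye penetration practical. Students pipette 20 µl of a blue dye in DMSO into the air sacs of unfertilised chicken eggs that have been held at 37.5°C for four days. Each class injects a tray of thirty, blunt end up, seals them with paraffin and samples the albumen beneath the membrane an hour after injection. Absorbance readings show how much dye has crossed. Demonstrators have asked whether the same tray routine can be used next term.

A hasty review would reject this routine for a danger it does not pose. When DMSO is placed over a living embryo at around day 4, each egg should be sealed and laid sideways immediately. Experience suggests that minutes upright increase deaths, probably because the embryo floats under the solvent. These eggs are unfertilised and contain no embryo, so the usual routine stands.

1. Candle the eggs and outline each air sac, so that the hole is drilled in the right place.
2. Stand them blunt end up, because this keeps the drop on the area to be sampled.
3. Disinfect, drill and inject along the tray, noting the times. Leave the membrane intact, since a puncture lets dye bypass it.
4. Give several eggs DMSO alone to provide an absorbance blank.
5. Seal the whole tray together and leave it standing, so that all eggs share one orientation.
6. Sample each egg an hour after its own injection, because contact time affects how much dye passes through.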